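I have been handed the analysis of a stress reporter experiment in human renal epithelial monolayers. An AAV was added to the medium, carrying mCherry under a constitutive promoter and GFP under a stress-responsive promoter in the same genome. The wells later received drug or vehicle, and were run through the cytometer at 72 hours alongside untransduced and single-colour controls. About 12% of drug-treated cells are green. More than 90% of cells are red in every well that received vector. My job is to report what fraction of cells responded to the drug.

My first question is whether the cells that lack GFP ever received the reporter. When AAV is added to cultured human kidney cells, a low positive fraction can come from the capsid. AAV2 and AAV9 can leave most of a monolayer unlabelled at a dose where AAV6 reaches nearly all of it. If I had only the green channel, I would want a matched comparison with AAV6 before calling anything a non-responder.

Here, though, more than nine cells in ten are red, and mCherry travels in the same genome as GFP. Delivery has worked, whatever capsid was used. A serotype screen would have almost nothing to recover, so I will do the ordinary analysis.

1. I will exclude debris, doublets and dead cells, using the same gates for all wells.
2. I will compensate with the single-colour controls, so that spillover cannot pass for a response.
3. I will set the red and green thresholds on the untransduced cells.
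4. For each well, I will calculate the reporter-positive percentage as 100 × double-positive cells ÷ all red cells.
5. I will compare drug with vehicle within each experiment, because the stress promoter may have some activity at rest. I will also look at the green histograms, in case a small shift in the whole population is pushing only its tail over the threshold.
6. I will check that viability is similar between conditions, since losing the most stressed cells would shrink the apparent response.
7. I will report the drug and vehicle values, their difference and the spread between replicates.

Restricting the count to red cells will barely move the figure. I can read the small green fraction as the reporter's response under these conditions, and the vector can stay as it is.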